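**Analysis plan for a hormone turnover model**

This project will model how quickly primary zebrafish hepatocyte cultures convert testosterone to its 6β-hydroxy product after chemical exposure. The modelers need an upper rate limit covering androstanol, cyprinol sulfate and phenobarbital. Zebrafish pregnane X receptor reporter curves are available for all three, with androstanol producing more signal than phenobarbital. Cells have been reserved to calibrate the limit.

Two candidates are a steroid and a bile salt, which can underperform in hepatocytes, possibly through metabolism. Calibrating on androstanol could roughly halve the limit, because phenobarbital can induce more strongly despite fish lacking the constitutive androstane receptor. Since evidence is sparse, we will measure all three.

Reporter curves will determine only the concentration ranges, with phenobarbital extended to 3 mM. After 48 hours, we will check viability, measure 6β-hydroxylation and fit Hill curves. The largest hepatocyte maximum will become the model's upper limit.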